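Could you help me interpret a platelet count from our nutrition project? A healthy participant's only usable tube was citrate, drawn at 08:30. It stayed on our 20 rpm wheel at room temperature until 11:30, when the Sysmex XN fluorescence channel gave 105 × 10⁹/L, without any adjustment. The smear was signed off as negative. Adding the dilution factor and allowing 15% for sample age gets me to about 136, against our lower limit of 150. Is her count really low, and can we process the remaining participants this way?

Results like this arise when platelets stick together in moving citrated blood and the analyzer no longer counts them individually. A stationary tube loses around 15% in three hours, but even a gentle wheel roughly doubles that to 30%. Fluorescence cannot recover the missing platelets. Her count is probably normal, and I would proceed as follows.

1. Verify the anticoagulant, delay, agitation and counting mode against the bench record, since the allowance depends on all four.

2. Correct for dilution once: 105 × 1.1 = 115.5 × 10⁹/L.

3. Divide by one minus the expected fractional loss: 115.5 / 0.70 = 165 × 10⁹/L. Even fresh citrate can read about a tenth below EDTA, so her circulating count may be higher.

4. Report 116 as the dilution-corrected measurement, describe the handling, and label 165 as approximate. Individuals vary widely around the typical loss.

5. Confirm with a fresh sample analyzed promptly. The negative smear does not settle this, because a criterion of five platelets per clump misses smaller aggregates.

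6. Collect EDTA from the remaining participants, since its counts hardly move with rotation. If someone clumps in EDTA, count citrate immediately, or use magnesium sulfate when a wait is unavoidable. Keep either alternative upright and still, inverting only at collection and just before analysis. On your wheel, magnesium sulfate would also lose about a third in three hours.

7. Validate your holding time with paired rotated and stationary tubes. Count them in duplicate at baseline, 15 minutes and hourly, calculating 100 × (later − baseline) / baseline for each sample. Accept a duration only if the confidence interval for the typical change fits within your allowable bias, such as ±4.5%. Judge the observed time points, because a line through the origin hides citrate's steep early fall.

The evidence behind these allowances is narrow. Other analyzers, speeds, temperatures and transport conditions need their own check, as do people with EDTA-dependent clumping.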